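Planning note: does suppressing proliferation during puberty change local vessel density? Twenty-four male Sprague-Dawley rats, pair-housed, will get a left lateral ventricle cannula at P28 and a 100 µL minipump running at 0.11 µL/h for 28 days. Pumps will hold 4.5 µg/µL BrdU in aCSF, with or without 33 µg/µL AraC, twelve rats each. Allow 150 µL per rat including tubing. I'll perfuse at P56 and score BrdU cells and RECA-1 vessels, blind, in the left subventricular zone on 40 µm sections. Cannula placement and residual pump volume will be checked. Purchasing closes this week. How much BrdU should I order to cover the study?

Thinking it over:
Both groups receive BrdU, so I need 24 fills of 150 µL, or 3.6 mL. At 4.5 µg/µL that comes to 16.2 mg. Before ordering, I want to be sure nothing will force a change of concentration or a second set of pumps.

Duration looks safe, since 0.11 µL/h for 28 days uses about 74 µL of the 100 µL reservoir. BrdU at 4.5 mg/mL should dissolve with gentle warming and stay dissolved at body temperature. The rats will grow considerably and could displace their cannulas, but I am already checking placement and residual volume, and losing an animal would not increase what I load.

The AraC solution does carry extra solute, about 136 mM, making it hypertonic relative to the control. Could that alone injure the ventricular wall and alter its vessels? I am delivering under 3 µL a day into CSF that is produced at something like a microlitre a minute. Dilution of several hundredfold should leave a negligible osmotic difference beyond the cannula tip, so I see no need for an osmotic control group. Prolonged BrdU can itself slow dividing cells, but both groups receive the same dose, only about 12 µg daily, and the counts will show whether AraC produced a clear contrast.

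What could affect interpretation is that AraC may thin the subventricular zone by depleting its cells. If I outline the zone by cellularity, unchanged vessels could appear denser simply because the area has shrunk. That risk concerns how I score the sections and has no bearing on the purchase. I can handle it by measuring RECA-1 within a band of fixed width from the ependyma, at matched levels in every rat.

I'll order 50 mg of BrdU this week, or the nearest larger pack, and use that fixed band for scoring. That is about three times the calculated requirement, and I'm very sure it covers weighing, filter losses and remaking a batch if one goes wrong.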